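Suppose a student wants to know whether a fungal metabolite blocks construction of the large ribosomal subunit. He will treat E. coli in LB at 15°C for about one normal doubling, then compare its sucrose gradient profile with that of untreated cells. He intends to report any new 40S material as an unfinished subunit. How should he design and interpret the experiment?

Sedimentation position alone cannot identify a particle.

**Why is his reading unsafe?** Vancomycin, a cell-wall drug, also gives a particle near 40S in such cultures. It remains unexplained, with evidence from only one condition.

**What should he run?** He needs vehicle and a cell-wall antibiotic beside the metabolite, at matched multiples of each drug's minimum inhibitory concentration, harvested early and after one doubling.

**What should he report?** He should examine rRNA processing, protein content and fate after washout. Since these aren't proven to distinguish vancomycin's particle, he should report only a candidate unless the controls also support him.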